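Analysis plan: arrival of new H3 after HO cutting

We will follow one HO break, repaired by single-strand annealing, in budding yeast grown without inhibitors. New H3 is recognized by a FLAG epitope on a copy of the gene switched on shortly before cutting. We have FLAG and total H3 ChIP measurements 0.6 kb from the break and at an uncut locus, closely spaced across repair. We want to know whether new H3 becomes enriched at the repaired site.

New histones can escape detection at a repaired break when they are identified by H3K56ac. Sirtuins appear to remove that acetyl group soon after deposition, leaving a flat ratio unless an inhibitor such as nicotinamide is present. Here the antibody recognizes FLAG, which is part of the polypeptide. Deacetylating K56 leaves the epitope in place, so the untreated samples are suitable and the standard analysis applies.

For every time point and locus, we will calculate (FLAG IP/input)/(H3 IP/input) and express it relative to the value before cutting. We will plot the two loci separately, with variation among biological replicates, and align the curves with the appearance of repair product. The uncut locus will show how much tagged H3 enters chromatin through replication and ordinary exchange as the tagged pool grows.

A greater rise at the break, accompanying the recovery of total H3, will indicate local enrichment of new histones. Provided the tagged protein is expressed and precipitates well, similar curves will be reported as showing no detectable enrichment.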